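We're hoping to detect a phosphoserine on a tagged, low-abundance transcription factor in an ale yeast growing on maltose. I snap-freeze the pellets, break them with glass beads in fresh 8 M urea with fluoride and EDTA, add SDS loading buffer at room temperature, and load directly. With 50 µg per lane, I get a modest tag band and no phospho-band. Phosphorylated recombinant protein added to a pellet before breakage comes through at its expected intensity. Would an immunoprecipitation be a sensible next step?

Yes, go ahead and enrich. A blank can be caused by preparation when cells have been heated in SDS, and then an unheated extraction should be tried first. Your samples are never heated, and phosphoprotein added before breakage survives, so that concern does not apply. Too little phosphorylated protein per lane is a reasonable explanation.

Prepare a few milligrams of extract by your present method. Dilute the urea to a level your anti-tag resin tolerates, usually below 1 M, using cold buffer with phosphatase and protease inhibitors. Bind for about two hours at 4°C, wash, and elute in SDS loading buffer at room temperature, as you handle your other samples. Run input, unbound material, and eluate, and probe with both antibodies. Include an untagged strain to identify background from the resin.

If a band appears, confirm that it is sensitive to phosphatase and absent from a viable mutant lacking the serine. If the factor is well enriched and still gives no signal, report phosphorylation as undetected under these conditions and try other stages of fermentation.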